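Fresh flavopiridol every day, and still the phosphorylation that it should block comes back. That detail from my reading on zebrafish larvae stays with me. The larvae possibly compensate by making more of the targeted kinase, and genes that drop early can end up above normal.

I also read about mood clips played before successive blocks of decisions. Each clip moves reported mood, but the effect on decisions falls away, cause unknown, so pooling blocks wastes statistical power. In both cases, keeping up the treatment fails to keep up the response.

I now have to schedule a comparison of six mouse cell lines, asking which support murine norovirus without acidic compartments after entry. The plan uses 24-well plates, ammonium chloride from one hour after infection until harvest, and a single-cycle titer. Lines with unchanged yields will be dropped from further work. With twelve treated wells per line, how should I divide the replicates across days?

Every well would have the same long treatment history, and accustomed systems can look insensitive when fresh ones would respond. My drug is the daily flavopiridol, and the burst of virus production is a late block of decisions. I could drop the very lines I want, with tight error bars to reassure me.

Unchanged yield under continuous treatment doesn't establish independence from acidification. A picornavirus can pass that test and still lose much of its titer and RNA when the same dose first arrives during exponential growth. I don't know whether norovirus does this, or whether the mechanism resembles either example.

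Unlike the psychologists, I can't move my critical event earlier, so I must move the treatment. I'll get each line's growth curve, then use six starts: one hour, before the rise, early in it, midway, at its end and on the plateau. Each runs on two days, with matched medium change controls and a common harvest. No line gets dropped unless every start is ineffective despite confirmed neutralization.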